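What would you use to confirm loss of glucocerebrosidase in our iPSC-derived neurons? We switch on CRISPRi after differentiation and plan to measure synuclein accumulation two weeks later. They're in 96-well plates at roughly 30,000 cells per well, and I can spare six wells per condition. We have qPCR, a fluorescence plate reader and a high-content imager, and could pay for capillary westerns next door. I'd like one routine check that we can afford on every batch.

I'd measure enzyme activity in lysates with the fluorogenic substrate 4-methylumbelliferyl glucoside (4-MUG). It costs little, uses your plate reader and reports the loss that matters. Glucocerebrosidase can persist for days in neurons after its transcript falls, so qPCR alone could mislead you.

Lyse three wells separately, each in about 30 µL of citrate-phosphate buffer, pH 5.4, with 0.25% Triton X-100 and 0.25% sodium taurocholate. Preincubate 10 µL portions for 30 minutes with or without 1 mM conduritol B epoxide (CBE), keeping the remainder for a BCA assay. Bring each reaction to 50 µL in the same buffer with 1 mM 4-MUG and 1% BSA, and incubate for two hours at 37°C. Stop with an equal volume of 1 M glycine, pH 10.5, and read at 365 nm excitation and 445 nm emission.

Report CBE-sensitive activity per microgram of protein relative to non-targeting guide controls. Check linearity on the first batch, and incubate longer or pool wells if the signal is weak.

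Use three wells at day 7 and three at day 14, since a late fall in activity leaves synuclein little time to accumulate. You can freeze the washed wells at minus 80°C and assay them together if they're on separate plates. Save qPCR for troubleshooting poor knockdown, and capillary westerns for a one-time confirmation for publication.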